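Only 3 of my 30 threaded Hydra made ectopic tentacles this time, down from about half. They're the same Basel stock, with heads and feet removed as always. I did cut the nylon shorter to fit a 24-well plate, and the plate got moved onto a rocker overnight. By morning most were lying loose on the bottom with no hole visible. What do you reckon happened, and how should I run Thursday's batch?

They most likely slid off the shorter nylon as the plate rocked, letting the holes heal too early. Ectopic tentacles depend on the thread maintaining the wound, and loose animals with no hole fit that well.

On Thursday, go back to the setup that worked:

- Use the original nylon length and diameter in your old dish or a Petri dish.
- Remove heads and feet as usual, thread through the middle of the column, and slide each animal well away from the ends.
- Leave the dish on a still shelf at your usual temperature, labelled so that nobody moves it.
- Check after an hour or two and before leaving, rethreading any escapees and noting which they were.
- In the morning, record which are still threaded and show a hole on removal, and score them separately from loose ones.

If you need the 24-well format, try an extra ten animals in a stationary plate, with longer nylon bowed against the well walls so they can't slip off. That will tell you whether the plate is workable without risking the main batch.

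I'd expect a return to about half. If animals stay threaded all night and still respond poorly, check temperature and feeding history next, and make fresh medium.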